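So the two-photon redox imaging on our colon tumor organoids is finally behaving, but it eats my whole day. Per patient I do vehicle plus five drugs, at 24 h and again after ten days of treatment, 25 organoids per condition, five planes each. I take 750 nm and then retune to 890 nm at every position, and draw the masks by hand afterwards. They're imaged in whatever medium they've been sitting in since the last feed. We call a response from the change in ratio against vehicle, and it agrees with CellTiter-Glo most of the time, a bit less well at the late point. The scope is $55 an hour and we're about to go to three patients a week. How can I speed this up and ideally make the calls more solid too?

Stop retuning at every position. Save the coordinates, image a block at 750 nm, then retune once and revisit at 890 nm. Keep blocks to one well or about ten minutes to limit drift, and check that the channels overlay. If the stage repeats poorly, try a single wavelength around 780 to 800 nm with two detectors, though weaker NADH and bleed-through mean validating it against your current method.

Next, subsample your existing data to see how little gives the same calls. I'd try three planes and 12 to 15 organoids, spread over three wells, which cuts the frames by about two thirds. Keep 25 where resistant subpopulations matter. Use your hand-drawn masks to train Cellpose or ilastik, excluding lumens and debris, and test on patients left out of training. Then you only review overlays.

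For firmer calls, fix the medium first. Vehicle and treated wells consume nutrients at different rates, which shifts the ratio by itself and could explain the poorer late agreement. Give every well fresh, equilibrated medium with its drug at a fixed interval, say two hours before imaging, and hold temperature and CO2 steady. Randomize the order, image vehicle first and last, and log power at both wavelengths. Treat wells as replicates, and set the response threshold from the variation between vehicle wells.

Day ten also suffers from survivor bias and oversized vehicle organoids with hypoxic cores. Compare similar sizes at similar depths, and add brightfield counts and area. Some disagreement will remain, since CellTiter-Glo reports total ATP while you measure the surviving cells.

If one drug still disagrees at day ten, consider lasting mitochondrial damage, which can raise FAD/(NAD(P)H + FAD) even though acute inhibition lowers it. This varies between systems and may not hold in organoids, so check spare treated and vehicle wells with oligomycin. NAD(P)H should rise in respiring cells and barely move in impaired ones.

If your existing 24 h calls predict late CellTiter-Glo well, drop routine day ten two-photon imaging and keep it for ambiguous or slow-acting drugs. That alone nearly halves scope time, and each hour saved per patient is $165 a week. Run the old and new protocols together on two or three patients before switching, since fresh medium may move your threshold.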